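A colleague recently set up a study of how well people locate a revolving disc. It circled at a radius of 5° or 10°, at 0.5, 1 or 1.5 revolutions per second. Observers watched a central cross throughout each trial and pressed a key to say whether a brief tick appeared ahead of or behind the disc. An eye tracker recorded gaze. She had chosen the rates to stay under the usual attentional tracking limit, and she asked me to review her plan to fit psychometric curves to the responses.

The position judgement comes from a key press, made with the eyes still on the cross. That settles which speed limit applies.

A display like this causes trouble when position is read from where a saccade lands. Saccades aimed at a revolving target fall inside its orbit at speeds that attention handles comfortably, so those experiments need a ceiling of roughly 20°/s along the path. Her fastest disc travels at about 94°/s. However, the shortfall appears to arise in programming the eye movement, and none of her measurements depends on a saccade. The attentional limit of about 2 revolutions per second is the appropriate guide, and slowing the disc would only discard useful conditions.

I advised her to go ahead as planned, in the following order.

1. Keep all three rates at both radii.

2. Confirm in practice trials that each observer can follow the fastest disc, using large tick offsets that should be easy to judge. The tracking limit is approximate and differs between people.

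3. Use the gaze record to remove trials with broken fixation or a blink during the tick, applying a criterion chosen beforehand.

4. For each observer, radius and rate, fit the proportion of "ahead" responses against the tick's angular offset from the disc. A cumulative Gaussian with a small lapse rate will serve.

5. Take the 50% point as the offset at which tick and disc appear aligned, and the spread of the curve as the measure of precision. Check that the tested offsets cover both sides of that point.

6. Compare these estimates across rates and radii, treating them as repeated measures on each observer, and report confidence intervals.

Her choice of speeds was sound, and I returned the design without changes.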